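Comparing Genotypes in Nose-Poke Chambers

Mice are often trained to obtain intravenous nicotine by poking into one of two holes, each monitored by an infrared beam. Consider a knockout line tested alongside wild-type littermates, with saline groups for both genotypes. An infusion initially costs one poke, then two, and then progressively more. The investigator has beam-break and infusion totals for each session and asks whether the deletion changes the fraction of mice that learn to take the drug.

A mouse that explores both holes can collect ample nicotine while it is cheap, and may show a preference only later. Removing such mice at the end of training can make a genotype that is slow to discriminate look resistant to the drug.

Let intake decide which mice continue. For each genotype, calculate the upper 95% confidence limit of saline infusions over the same three sessions as mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom. A fixed cutoff would ignore how much mice poke without drug.

Move every mouse above this limit with a working catheter on to the higher ratios. Those already making twice as many active as inactive pokes are early acquirers. Those reaching that standard during escalation, over a predefined window, are late acquirers and belong in both the acquisition and demand analyses, even if their consumption has fallen. The remainder are non-acquirers.

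This practice rests on limited evidence from rats. Check it by reporting early and final proportions separately and scoring saline mice by the same rules.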